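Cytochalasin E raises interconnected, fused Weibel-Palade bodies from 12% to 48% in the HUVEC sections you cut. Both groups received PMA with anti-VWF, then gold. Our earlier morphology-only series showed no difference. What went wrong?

Most likely the anti-VWF and cytochalasin acted together. Antibody present during stimulation crosslinks VWF at the fusion pore. Controls can still squeeze it out, but without actin rings it stays trapped. This probably stalls clathrin-mediated membrane retrieval, leaving fusion machinery in place for other granules to use. Cytochalasin alone keeps granules open for minutes without making them merge more, which explains your morphology-only series.

Run vehicle and cytochalasin E with and without anti-VWF, including matched nonimmune IgG. Score blind in serial sections, labelling the antibody-free arms after fixation without permeabilisation. Take the drug's own effect from those arms, and check any monovalent Fab alternative against them.

Gold could also bias scoring by highlighting open, connected granules, so rescore your existing sections using membrane continuity alone. If the increase persists without antibody, compare drug stock, PMA timing and fixation between series. For now, don't attribute the 48% to cytochalasin alone.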